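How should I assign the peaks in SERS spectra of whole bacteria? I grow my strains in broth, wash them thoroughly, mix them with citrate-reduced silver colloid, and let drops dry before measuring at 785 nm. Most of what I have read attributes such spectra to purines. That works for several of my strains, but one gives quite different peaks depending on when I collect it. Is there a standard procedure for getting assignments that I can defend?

Sample each strain across its growth curve, and compare the spectra with its secreted pigments as well as with nucleobases. A purine table alone can misidentify the main contributor. Although washing clears the medium, drying with the colloid apparently lets out whatever was inside the cells, including compounds they would normally export.

Do not use broth colour to decide when this matters. A pyocyanin-producing Pseudomonas aeruginosa may give a pigment-dominated spectrum in late exponential phase, yet show almost none in early growth or after a day, when the flask is visibly coloured.

1. Begin at a fixed optical density, such as 0.15, and collect early exponential, late exponential and stationary cells, often at about 3, 6 and 24 hours.
2. Bring all samples to one density, such as 0.3, and verify it with colony counts. Strong adsorbers probably crowd out others at high loading, which intensity normalisation cannot correct.
3. Pellet 1 mL, wash three times with water, and add 80 µL of colloid. Leave 10 µL drops on foil for 90–180 minutes.
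4. Collect from the dried ring, using a spot of about 60 µm or averaging many points.
5. Run standards on that colloid and judge the entire pattern. Look near 663 cm⁻¹ for guanine, 735 for adenine and 799 for uracil, and near 1350, 1560 and 1600 for pyocyanin.
6. Check bare colloid, sterile broth and the filtered last wash, since medium can imitate bacteria. Also check supernatant from cells mixed with colloid without drying. Peaks that require dried cells point towards release.
7. Repeat in triplicate on three separate days and pick a harvest that reliably shows what you need. Late exponential phase is often the steadiest.

This picture rests on limited evidence, and release is inferred. Some strains show only nucleobases or hardly change with age. Do not carry the timing over to other media, wet samples or other substrates untested.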